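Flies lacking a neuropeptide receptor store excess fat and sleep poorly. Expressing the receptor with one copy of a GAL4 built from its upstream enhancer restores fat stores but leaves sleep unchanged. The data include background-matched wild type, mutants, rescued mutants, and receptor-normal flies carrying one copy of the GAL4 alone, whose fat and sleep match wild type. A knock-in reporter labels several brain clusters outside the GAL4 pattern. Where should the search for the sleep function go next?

A rescued fly's deficit reflects whatever function remains missing plus any harm done by the driver. That second contribution can arise when a gene's own enhancer fragment disrupts a phenotype by itself, masking rescue and calling for an unrelated driver. Driver-only flies reveal such harm. Here they sleep normally at the rescue copy number, so that contribution drops out, leaving missing function as the working explanation. Proceed as usual: express the receptor in the additional clusters and measure sleep. If that fails, examine timing, dose, isoform, and genetic background.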